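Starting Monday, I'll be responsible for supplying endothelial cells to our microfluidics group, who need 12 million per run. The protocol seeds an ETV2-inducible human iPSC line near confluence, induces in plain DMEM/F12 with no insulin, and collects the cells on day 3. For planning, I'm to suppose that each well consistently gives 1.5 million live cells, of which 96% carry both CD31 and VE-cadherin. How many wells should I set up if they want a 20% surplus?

What I need is the number of endothelial cells per well, and whether that is a sensible figure to scale from. Conversion can look misleadingly poor when a factor is tried in just one base medium or never replated, and that would concern me if I were choosing among factors or about to give up on one. But this is ETV2 in plain DMEM/F12 without insulin, which works well in dense cultures left where they are. At 96%, there is hardly any unconverted population left to recover. The protocol can stay as written, and the job is arithmetic.

Each well supplies 1.5 million × 0.96 = 1.44 million double-positive cells. The order with its surplus comes to 12 million × 1.2 = 14.4 million. Dividing 14.4 by 1.44 gives ten wells.

That fits on two plates if I use the six-well format the lab stocks, and I can work out coating and medium volumes from there. I'll seed ten wells three days before each chip run and harvest them as usual.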